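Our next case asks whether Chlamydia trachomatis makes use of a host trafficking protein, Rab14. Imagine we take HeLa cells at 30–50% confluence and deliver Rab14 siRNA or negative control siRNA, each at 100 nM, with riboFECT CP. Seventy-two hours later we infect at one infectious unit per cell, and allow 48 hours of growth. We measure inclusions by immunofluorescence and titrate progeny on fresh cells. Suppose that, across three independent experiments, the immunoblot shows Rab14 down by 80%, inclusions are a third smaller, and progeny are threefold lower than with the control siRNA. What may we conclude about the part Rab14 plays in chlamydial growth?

One thing to weigh is whether 100 nM siRNA leaves the cells too unhealthy to support Chlamydia. Your control receives the same reagent and RNA concentration for the same time, however, so general transfection stress and crowding affect both arms. To explain a threefold loss of progeny, toxicity would have to be substantial and specific to the Rab14 siRNA. Cell loss on that scale should be obvious in your immunofluorescence images, and nothing you describe suggests it.

The negative control cannot exclude sequence-specific off-target silencing, which is possible at this dose. Still, the target is well depleted, and the phenotype fits a trafficking protein that helps supply the inclusion. The readouts also agree: a third less cross-sectional area means roughly half the volume, reasonably close to the fall in progeny.

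You can conclude that the results support a role for Rab14 in efficient inclusion growth and production of infectious progeny in HeLa cells. A second siRNA or an siRNA-resistant rescue would secure that attribution. With 20% of the protein remaining, you cannot say whether Rab14 is essential, and these measurements do not show whether it acts directly at the inclusion or which cargo matters.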